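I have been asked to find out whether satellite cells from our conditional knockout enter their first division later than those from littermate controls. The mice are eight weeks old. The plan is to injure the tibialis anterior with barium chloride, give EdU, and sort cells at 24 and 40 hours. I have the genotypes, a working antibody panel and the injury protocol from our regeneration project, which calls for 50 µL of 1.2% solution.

The line I need to change is the 50 µL. Barium chloride kills satellite cells as well as fibres, and that much would remove most of them by 18 hours and delay division in the rest. I would be looking for a genetic delay on top of one I had caused. Our good regeneration results are no reassurance, because proliferation catches up by about day four.

I will give both genotypes 10 µL of 1.2% solution from a microsyringe, under anaesthesia with analgesia, spreading it along the muscle as I withdraw. Even then, I should expect to lose about half the cells.

First I will pilot at 18 and 48 hours with uninjured mice of each genotype. Cells per injured muscle divided by cells per uninjured muscle gives the fraction remaining. Pax7 sections at several levels will confirm the loss and reveal missed patches, which call for better needle placement.

The evidence for 10 µL is narrow and does not establish an optimum, so that pilot matters. Every EdU percentage will have an absolute count beside it, since it describes only survivors.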